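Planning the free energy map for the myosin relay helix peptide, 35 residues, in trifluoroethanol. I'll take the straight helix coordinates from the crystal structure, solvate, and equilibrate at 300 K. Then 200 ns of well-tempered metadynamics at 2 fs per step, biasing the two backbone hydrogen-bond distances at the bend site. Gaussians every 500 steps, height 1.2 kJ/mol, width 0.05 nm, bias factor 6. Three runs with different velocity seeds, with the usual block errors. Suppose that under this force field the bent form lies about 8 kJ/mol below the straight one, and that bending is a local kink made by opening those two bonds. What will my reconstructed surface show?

My first question is whether starting straight could leave the straight helix looking most stable. All three runs share those coordinates, so their agreement would not exclude a common trap. For that to happen, either the bias must build too slowly or bending must depend on a slow motion that the two distances miss.

I can check the first with rough numbers. A Gaussian every 500 steps is one per picosecond, giving 200,000 per run. With a width of 0.05 nm and an initial height of 1.2 kJ/mol, they should fill a narrow hydrogen-bonded basin within tens to hundreds of picoseconds, and cover the wider open region within nanoseconds to tens of nanoseconds. A bias factor of 6 eventually reduces an illustrative 30 kJ/mol barrier to about 5 kJ/mol, or two kT. That leaves time for many crossings.

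A hidden slow motion would matter if bending required refolding or repacking distant segments. Here, though, the bend is a local kink made by opening exactly the bonds being biased. Nearby dihedrals and solvent contacts should relax far faster than 200 ns, so I see little reason for an error large enough to reverse 8 kJ/mol.

I also wonder whether long distances could admit more extensively unwound states and blur the bent basin. Trifluoroethanol favours the flanking helices, so I expect this mainly at the edges of the map. Repeated returns to the straight state and a stable basin difference over time would confirm that it is harmless.

I expect the surface to show the bent form as the more stable basin, at opened hydrogen-bond distances, with the straight helix as a local minimum near 0.2 nm for H···O distances, or 0.3 nm for N···O. With the usual well-tempered rescaling and integration over each basin, the straight form should lie about 8 kJ/mol higher, give or take roughly 2 kJ/mol. That favours the bent form about 25 to 1 at 300 K, despite the straight start.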